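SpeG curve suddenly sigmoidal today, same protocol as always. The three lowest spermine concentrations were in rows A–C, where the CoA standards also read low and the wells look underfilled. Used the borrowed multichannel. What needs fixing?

The borrowed multichannel is probably underdelivering in rows A–C. The CoA standards don't depend on SpeG, so their low readings point to pipetting, and depressed readings at the lowest spermine concentrations would make the curve look sigmoidal.

1. Fit fresh, compatible tips firmly, draw up water, and look for low levels or drips in those channels.
2. Weigh each channel's delivery at your working volume (100 µL should weigh about 100 mg). If they remain short, tell the owner the seals need checking.
3. Repeat the plate with a verified pipette, running concentrations across columns and replicates down rows so that a bad channel stands out.

Discard today's fit. SpeG can be cooperative, but only pursue that if the shape persists with even volumes, normal standards and fresh spermine dilutions.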